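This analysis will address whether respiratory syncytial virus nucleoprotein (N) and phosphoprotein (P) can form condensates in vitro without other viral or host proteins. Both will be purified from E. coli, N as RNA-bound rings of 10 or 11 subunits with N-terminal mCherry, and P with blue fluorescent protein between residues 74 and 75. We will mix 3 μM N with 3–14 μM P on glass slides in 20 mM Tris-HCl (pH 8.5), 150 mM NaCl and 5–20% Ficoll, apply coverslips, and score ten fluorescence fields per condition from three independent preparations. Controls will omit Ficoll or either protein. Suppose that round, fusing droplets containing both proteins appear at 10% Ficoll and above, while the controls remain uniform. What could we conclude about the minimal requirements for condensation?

Round shape and fusion would indicate liquid droplets, and the presence of both colours would show that the proteins condense together. Could the fluorescent tags be responsible? They would have to attract each other strongly enough to build a network at micromolar concentrations. However, mCherry and standard BFPs associate only weakly, and each single-protein control already displays multiple copies of its tag in the same crowded buffer without condensing. A specific attraction between the two tags is unlikely, whereas tetrameric P has established binding sites for N rings, providing just the multivalent contacts needed. Tags might shift the threshold somewhat, but they are unlikely to create this two-component behaviour.

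The uniform controls would show that both partners and crowding are needed at these concentrations. Because N carries bacterial RNA, the active component is the N–RNA ring.

We would conclude that N–RNA rings and P are sufficient to form liquid-like condensates in vitro, at 10% Ficoll and above in this buffer, without any other viral or host protein.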